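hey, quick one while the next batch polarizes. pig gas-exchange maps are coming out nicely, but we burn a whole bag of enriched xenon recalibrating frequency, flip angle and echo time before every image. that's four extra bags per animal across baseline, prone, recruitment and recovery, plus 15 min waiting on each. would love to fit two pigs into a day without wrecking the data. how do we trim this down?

Calibrate once per pig, which saves three bags and about 45 minutes each. Flip angle mostly depends on coil loading, and the echo time should hold unless the peak separation changes. Track frequency by scaling from a fresh proton measurement, using your baseline xenon-to-proton ratio.

If you're using one-point Dixon, you still need a new RBC-to-membrane ratio for each condition. Add about a second of spectra to each imaging breath at the same TR and flip angle, once the signal reaches steady state. If you can't edit the sequence, use a small diluted dose at the same inflation volume.

Keep inspired oxygen fixed, since rising PaO₂ appears to narrow the separation in pigs, even at full saturation. If proning or recruitment changes PaO₂ substantially, recheck the echo time with a diluted dose.

On the first pig, keep the prone calibration too, since turning can change loading. If the flip angle agrees within about 10%, drop it from then on.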